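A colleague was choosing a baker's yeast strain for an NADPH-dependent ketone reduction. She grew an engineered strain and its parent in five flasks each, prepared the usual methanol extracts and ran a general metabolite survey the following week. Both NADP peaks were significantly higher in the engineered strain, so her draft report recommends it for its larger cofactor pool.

The recommendation is premature, because that pool could actually be smaller. Generic extraction and storage may cost each strain a different share of these fragile cofactors, and extra flasks only repeat the bias. She should check whether precursors and pentose phosphate intermediates fit her claim, then regrow both strains regardless. The new cells need brief extraction in cold, acidified solvent, prompt neutralization and same-day targeted LC-MS against fresh NADP+ and NADPH standards. She must validate this in yeast, including similar spike recovery for both strains, before ranking them by combined moles per unit protein.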